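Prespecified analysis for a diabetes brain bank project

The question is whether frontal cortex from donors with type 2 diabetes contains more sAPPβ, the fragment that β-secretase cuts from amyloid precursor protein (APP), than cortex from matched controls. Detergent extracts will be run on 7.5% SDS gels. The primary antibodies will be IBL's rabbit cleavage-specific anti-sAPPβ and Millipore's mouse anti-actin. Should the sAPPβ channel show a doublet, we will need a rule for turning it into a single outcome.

The outcome will be the sum of the two sAPPβ bands, normalized for loading.

A doublet needs different handling when human frontal cortex detergent extracts are probed with Millipore's antibody to the Kunitz protease inhibitor (KPI) domain of APP. That antibody detects an unidentified band near 100 kDa, and only its 120 kDa band aligns with cleaved APP. Its users must check alignment against sAPPα and sAPPβ, report the matching band as pooled KPI-containing APP and measure the other separately. They also cannot infer secretion from it, since full-length APP can contain the domain.

Here, APP is detected with IBL's cleavage-specific antibody, which does not see the extra band, whatever that protein is. The upper sAPPβ band comes from KPI-containing splice forms and the lower from APP695, which lacks KPI. Both are the fragment we intend to measure, so quantification will proceed in the ordinary way.

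1. We will load 30 μg of protein per lane in duplicate, distributing diabetic and control donors evenly across gels. Every gel will carry the same pooled reference extract.

2. We will apply anti-sAPPβ at 1:100 and image it and actin in separate fluorescence channels, within the linear range of detection.

3. An analyst unaware of diagnosis will measure each band and subtract local background by the same rule in every lane.

4. Each lane's value will be (upper sAPPβ band + lower sAPPβ band) ÷ actin. We will divide this by the corresponding value for that gel's reference extract and average the duplicates.

5. We will compare log-transformed donor values between groups in a linear model that accounts for the matching and for postmortem interval.

We will report the diabetes-to-control ratio of total tissue sAPPβ, with its 95% confidence interval, using both bands for every donor.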